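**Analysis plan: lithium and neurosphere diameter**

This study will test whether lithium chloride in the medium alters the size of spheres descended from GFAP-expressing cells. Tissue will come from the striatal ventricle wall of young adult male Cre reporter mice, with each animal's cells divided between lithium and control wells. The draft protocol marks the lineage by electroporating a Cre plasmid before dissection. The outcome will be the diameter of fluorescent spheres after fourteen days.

**Labeling.** We will replace electroporation with tamoxifen induction in hGFAP-CreERT2;Rosa26-stop-Tomato mice. In this tissue, electroporated cells yield only transient clusters of up to 5-10 cells, whether Cre is driven by GFAP, Nestin or CAG. Both treatment arms would therefore lack labeled spheres to measure.

**Preparation.** Mice will receive two tamoxifen gavages in 9:1 corn oil:ethanol at our approved dose. Seven days later, walls will be dissociated and cultured with 20 ng/ml EGF, followed by weekly feeding with EGF and 2% B27.

**Scoring.** Full-sized red spheres and small clusters will be recorded separately. After measurement on day fourteen, cultures will be passaged to expose transient colonies. Because the labeled fraction is unknown, unlabeled spheres will not be treated as a GFAP-negative comparison group.

**Inference.** Results will apply to GFAP-positive cells throughout the niche, since tamoxifen does not select for ventricular contact. For each induced mouse, we will subtract mean red-sphere diameter in control wells from that in lithium wells, then report the average difference with its 95% confidence interval.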